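Whose dinner does an ancient dropping record? Its lipids may look human while it contains abundant dog DNA, possibly because village dogs ate human food or faeces. A signature trusted as exclusive can cover a second source, and it takes an unrelated kind of evidence to expose the conflict. Apply this to the following exercise.

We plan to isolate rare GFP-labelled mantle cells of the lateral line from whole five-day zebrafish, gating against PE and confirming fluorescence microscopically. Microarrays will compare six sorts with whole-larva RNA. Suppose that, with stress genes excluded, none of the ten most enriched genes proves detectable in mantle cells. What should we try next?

The solution starts from how the cells were identified. Both checks read fluorescence, so any other fluorescent source could pass twice and have its contents misattributed. Fluorescence stands where the lipids stood, and the possible second source is the digestive system, glowing naturally or through weak reporter expression. A few pancreatic cells carry enough exclusive enzyme RNA to outrank real markers and stress genes alike. Abandoning the screen could therefore discard good candidates, while repeating it would preserve the error.

Return to the existing list and label the leading genes by organ. Treat a run of pancreatic products as suspected co-sorting. Find the known mantle-restricted genes, and select new candidates down to their level, even at rank 150 or below. For independent evidence, use in situ hybridization on intact larvae, and prepare plenty of probes, since only a minority may prove specific.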